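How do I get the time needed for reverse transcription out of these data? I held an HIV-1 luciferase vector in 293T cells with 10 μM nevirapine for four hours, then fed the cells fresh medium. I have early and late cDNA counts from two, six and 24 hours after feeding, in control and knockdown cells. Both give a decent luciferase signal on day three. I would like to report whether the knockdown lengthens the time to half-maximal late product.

You first need to establish when synthesis resumed. After that treatment, expect cDNA to stay level or creep upward for a few hours. Your half-time would combine recovery with synthesis, so a knockdown that only changed recovery could appear to slow the enzyme. Day-three luciferase cannot tell you when anything restarted.

Repeat with untreated, pulsed and continuously drugged wells for both cell populations, matching the medium changes. Sample both products at the change, every hour afterward and the following day. Express all values against one untreated reference, because percent of each curve's maximum hides lost yield.

Accept feeding as time zero only if the pulsed wells promptly pull away from the continuously drugged ones, with a slope approaching the initial untreated rise. Otherwise, try less drug, a shorter hold or more washes, or compare the knockdown and control without a drug pause. Correcting for particle decay alone may still overstate recovery.

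Evidence for this persistence is limited and its mechanism is unknown, so let those controls decide for your cells.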